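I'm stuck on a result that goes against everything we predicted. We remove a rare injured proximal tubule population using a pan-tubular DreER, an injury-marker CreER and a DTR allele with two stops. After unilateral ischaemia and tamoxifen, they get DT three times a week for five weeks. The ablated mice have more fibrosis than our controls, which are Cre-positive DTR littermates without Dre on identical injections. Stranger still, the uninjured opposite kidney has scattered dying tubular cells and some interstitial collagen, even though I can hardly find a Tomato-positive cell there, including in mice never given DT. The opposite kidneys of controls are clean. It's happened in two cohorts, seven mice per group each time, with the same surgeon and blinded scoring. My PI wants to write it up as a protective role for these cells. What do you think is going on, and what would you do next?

My best bet is that DT is killing tubular cells outside your target population, so I'd hold the paper. Dre removes one stop throughout the tubules, leaving only one to silence DTR. Slight read-through could make cells sensitive to five weeks of DT without visible Tomato. Your controls keep the Dre-dependent stop, so they wouldn't show this. Repeated tubular injury is itself enough to cause fibrosis, which would explain both kidneys.

Next likeliest is toxicity from DreER or its insertion, which your controls also lack. A systemic effect of the worse injured kidney comes third. Unwanted full recombination fits poorly, since you'd see Tomato in the mice never given DT.

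I'd work in this order:

1. Stain the opposite kidneys you already have from mice never given DT with TUNEL, KIM-1 and picrosirius red. If they had tamoxifen and are clean, Dre toxicity alone is unlikely.
2. Give Dre-positive, Cre-negative DTR mice tamoxifen and the full DT course without surgery, alongside vehicle-treated and Dre-negative littermates. Four or five per group should reveal it. Damage requiring both Dre and DT shows off-target killing, while damage with vehicle implicates the driver.
3. Check those mice for human HBEGF transcript, and use PCR across the loxP stop to separate read-through from Dre cutting the wrong sites. Negative antibody staining won't exclude a leak.
4. If it leaks, titrate down to two or three doses, looking for a regimen that removes the target but spares Cre-negative mice. Then repeat the ischaemia study with that genotype as your control.

If no such window exists, you need a tighter allele or a less sensitive effector, such as inducible caspase-9. If the Cre-negative mice stay clean and fibrosis still rises against them, protection becomes credible, though killing cells can itself provoke scarring.

I'd tell your PI that two cohorts show the effect is reproducible, but both share the same missing control.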